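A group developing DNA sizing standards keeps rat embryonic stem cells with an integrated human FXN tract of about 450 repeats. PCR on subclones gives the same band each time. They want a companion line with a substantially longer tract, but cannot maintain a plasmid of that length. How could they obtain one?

The repeat is an FXN triplet, so successful nicking at C9orf72 is a poor guide. Gains plausibly arise when repair copies repeats out of register. In mouse ES cells, adjacent double-strand breaks occasionally lengthen FXN, while nicks apparently do not. Therefore, deliver wild-type Cas9 ribonucleoprotein cutting about 15 bp outside the tract. If each clone expands with probability p, all n fail with probability (1−p)^n. Setting this to 0.05 gives n = ln(0.05)/ln(1−p), about 100 at 3%. Labs' results are mixed and rat cells may differ, so pilot both enzymes first.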